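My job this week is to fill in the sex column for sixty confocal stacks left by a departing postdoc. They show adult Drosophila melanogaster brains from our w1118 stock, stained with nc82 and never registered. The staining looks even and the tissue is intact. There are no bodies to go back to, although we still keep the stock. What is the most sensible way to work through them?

I must look at the protocerebral ring, arch and lateral junction first. My habit would be to go to DA1, but these three carry a stronger statistical signal of male enlargement, and a tour of the standard compartments would skip them.

I'll find the ring by following the mushroom body peduncle, which it encircles. The arch runs dorsally above the central complex, and the junction is out at the side where they join. Then I'll check the pars intercerebralis at the dorsal midline, with DA1 as backup. Bulkier regions mean male.

Registration is unnecessary. People who know these landmarks are essentially always right on material like mine, though whether they beat someone using only glomeruli is untested.

I am new to this, so I'll study known males and females at matched depths. Then I'll prepare about 20 fresh flies of each sex identically, sexed externally, and get a labmate to code the stacks. If I miss several, I'll revisit landmarks, damage and staining. If I get all or nearly all right, I'll fill in the column.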